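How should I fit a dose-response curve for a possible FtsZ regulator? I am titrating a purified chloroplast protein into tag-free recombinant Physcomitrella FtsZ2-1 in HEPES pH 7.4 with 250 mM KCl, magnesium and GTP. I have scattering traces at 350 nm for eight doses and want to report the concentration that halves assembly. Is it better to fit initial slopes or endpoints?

Repeat the titration before fitting either. Moss FtsZ2-1 aggregates at neutral pH and in elevated salt, so your curve may describe changes in precipitation. Use protein purified under alkaline conditions, and assay it in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Run each dose with and without 5 mM GTP, verify filaments by microscopy, and fit the steepest GTP-dependent slope against dose. Support for this buffer is limited, so spin each protein separately to check solubility. Your regulator may also act differently at pH 10 than in chloroplasts.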